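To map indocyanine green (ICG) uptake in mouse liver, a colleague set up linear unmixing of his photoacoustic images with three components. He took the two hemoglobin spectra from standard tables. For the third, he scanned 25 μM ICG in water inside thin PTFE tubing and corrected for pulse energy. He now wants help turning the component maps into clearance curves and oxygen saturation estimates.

The ICG reference needs checking before either calculation, because a wrong component spectrum can misassign signal between dye and hemoglobin. In water, ICG sticks to PTFE and probably aggregates, evening out its bands and moving its peak redward by something like 20 nm. Energy correction cannot undo that.

He should image the dye together with water and absorbance-matched copper and nickel sulfate in identical tubes, keeping cuvette spectra of all three absorbers. If only the dye appears as a ring, it has collected on the wall. Next he should take background-subtracted means S over whole tubes, walls included, and compute S(λ) × A_copper(λ) / S_copper(λ), with A denoting cuvette absorbance. Nickel matching its cuvette curve supports the calibration. A shifted, ring-shaped dye sample must then be rejected as a reference.

A peak near 800 nm would not rescue it, even though albumin-bound ICG also peaks there. He can try a serum-like medium or different tubing, but these remedies need testing. He should require a filled cross-section and agreement with that solution's own cuvette spectrum, then repeat the unmixing.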